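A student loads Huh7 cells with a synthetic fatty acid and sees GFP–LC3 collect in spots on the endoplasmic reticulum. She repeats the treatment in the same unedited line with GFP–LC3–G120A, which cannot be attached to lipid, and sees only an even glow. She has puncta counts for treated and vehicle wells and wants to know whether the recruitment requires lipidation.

A spot appears when tagged LC3 occupies membrane sites. Untagged, lipidated LC3 is also present and might fill those sites first. An even glow can therefore mean either that G120A cannot bind or that it was displaced. Competition is unproven, but abolishing all lipidation separates these possibilities.

She should thus express each reporter in parental cells and in ATG5 knockouts verified to lack LC3-II, then calculate treated minus vehicle puncta for each combination. Recruitment of both in knockouts makes lipidation dispensable. Recruitment of neither, with the target membranes still present, supports a requirement.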